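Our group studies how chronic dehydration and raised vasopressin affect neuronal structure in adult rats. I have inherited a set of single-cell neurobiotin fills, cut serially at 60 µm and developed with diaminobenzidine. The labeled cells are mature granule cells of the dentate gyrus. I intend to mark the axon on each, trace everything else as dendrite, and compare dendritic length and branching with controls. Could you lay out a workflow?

Your plan is sound. Assigning dendrites by exclusion causes trouble in vasopressin magnocellular neurons, which can issue several axon-like processes from the soma and proximal dendrites. You have dentate granule cells, which normally send one axon into the hilus and spiny dendrites into the molecular layer. Studying them under raised vasopressin gives no reason to change the standard procedure.

1. Have a colleague code the slides so that you trace without knowing the treatment.

2. Set inclusion rules in advance. Require an isolated soma and dendrites stained to their tips, because a weak fill can pass for a small tree.

3. Order the sections and register them using vessels, layer boundaries and severed branches. Record any missing tissue.

4. Identify the mossy fiber, the thin axon that usually leaves the hilar side of the soma and heads toward CA3. Tag it and its hilar collaterals as axon. Your question does not require following it farther.

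5. Trace the rest as dendrite under oil immersion. Adjust the focus at every apparent fork to distinguish branching from crossing, and mark each ending as natural or cut.

6. Measure the mounted section thickness. Multiply depth coordinates by 60 µm divided by that thickness, applying the same procedure to both groups.

7. Extract total dendritic length, primary dendrite number and branch points. Also note each soma's blade and depth in the granule cell layer, because tree shape varies with position.

8. Compare treatments using the rat as the experimental unit, either by averaging its cells or by including animal as a random effect. Report how many cells you excluded from each group and why.

Once you have identified the mossy fiber, you can treat the axon assignment as settled and spend your microscope time on matching dendrites accurately across sections.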